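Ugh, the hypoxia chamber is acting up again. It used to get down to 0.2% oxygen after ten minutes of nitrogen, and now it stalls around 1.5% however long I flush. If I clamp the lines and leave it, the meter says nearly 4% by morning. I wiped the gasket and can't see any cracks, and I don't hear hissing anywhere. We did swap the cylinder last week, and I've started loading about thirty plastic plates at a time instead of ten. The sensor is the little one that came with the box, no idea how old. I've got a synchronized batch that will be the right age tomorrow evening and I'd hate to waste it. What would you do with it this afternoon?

I'd run it empty first. My bet is oxygen seeping out of the extra plastic and agar. If it reaches 0.2% and holds for an hour clamped, split the batch or load ten plates, degassing them under nitrogen overnight and reflushing 30 and 60 minutes after loading.

If it still stalls, run cylinder gas over the sensor in a small bag. A reading near zero points to a leak, so grease the gasket and brush soapy water over the fittings during flow, starting at the regulator. A reading of 1.5% means gas or sensor, so check the cylinder grade and borrow a meter.

If it's unresolved tomorrow, use continuous humidified nitrogen, or anaerobic pouches if near-anoxia with added CO2 suits the experiment. Start a backup batch today.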